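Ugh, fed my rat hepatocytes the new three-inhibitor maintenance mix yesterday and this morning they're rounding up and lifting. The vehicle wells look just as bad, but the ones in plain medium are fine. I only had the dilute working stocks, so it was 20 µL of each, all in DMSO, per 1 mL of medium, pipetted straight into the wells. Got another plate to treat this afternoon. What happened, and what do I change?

It's almost certainly the DMSO. Three 20 µL additions per mL comes to nearly 6%, which explains why the vehicle wells look equally bad. Pipetting it straight in adds to the damage, because neat DMSO sinks onto the cells before mixing.

For this afternoon:

1. Make stronger stocks if you have powder. Your current ones are 50×, whereas 1,000× stocks need only 1 µL each per mL, giving 0.3% total DMSO.
2. Premix the inhibitors into warm medium, check for precipitate, then exchange the medium gently down the well wall.
3. Include matched vehicle and plain medium wells. If only the inhibitor wells suffer tomorrow, test each compound separately, since yesterday's solvent damage would have hidden any drug toxicity.

If you can't get stronger stocks today, feed with plain medium and treat once you have them. If it has to be today, 3 µL of each per mL gives 0.9% DMSO, which hepatocytes generally tolerate, but that is only 15% of the intended dose, so count it as a pilot. Premixing the original volumes won't solve it, as the final DMSO is unchanged.

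Switch yesterday's plate to fresh medium now if you want to see what recovers, but don't use the treated or vehicle wells for data.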